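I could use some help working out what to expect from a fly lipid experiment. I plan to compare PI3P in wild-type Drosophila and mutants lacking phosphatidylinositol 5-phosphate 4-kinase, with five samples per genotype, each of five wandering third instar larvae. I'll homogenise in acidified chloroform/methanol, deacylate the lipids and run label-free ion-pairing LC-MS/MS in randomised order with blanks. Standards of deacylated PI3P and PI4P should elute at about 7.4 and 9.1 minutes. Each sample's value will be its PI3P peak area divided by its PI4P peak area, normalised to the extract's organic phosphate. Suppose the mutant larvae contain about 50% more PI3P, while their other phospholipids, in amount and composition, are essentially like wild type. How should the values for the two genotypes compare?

The mutant values should average about 1.5 times the wild-type values.

Deacylation collapses all the acyl variants of each lipid into one glycerophosphoinositol phosphate, so each peak represents the whole pool. The PI3P and PI4P products have the same mass, but retention times of 7.4 and 9.1 minutes should separate them well. The PI3P area will therefore rise by about half, while the PI4P area stays the same.

Could the assay or the ratio create a genotype difference by itself? That would require PI4P to change, the extracts to differ in total phosphate, or something to suppress ionisation of one peak more in one genotype. With the other phospholipids alike in amount and composition, and five staged larvae in every sample, both denominators should match, and there is little reason to expect selective suppression. PI3P is far too minor a lipid for its increase to move total phosphate. Any fixed difference in detector response between the isomers cancels when you compare genotypes, extraction losses largely cancel within the peak ratio, and randomised order keeps drift from favouring either group. Dividing by phosphate as well will add some scatter from sample size and recovery, but it should not shift one genotype relative to the other here.

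If you set the wild-type mean to 1, expect the five mutant samples to scatter around 1.5, reflecting their real increase in PI3P.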